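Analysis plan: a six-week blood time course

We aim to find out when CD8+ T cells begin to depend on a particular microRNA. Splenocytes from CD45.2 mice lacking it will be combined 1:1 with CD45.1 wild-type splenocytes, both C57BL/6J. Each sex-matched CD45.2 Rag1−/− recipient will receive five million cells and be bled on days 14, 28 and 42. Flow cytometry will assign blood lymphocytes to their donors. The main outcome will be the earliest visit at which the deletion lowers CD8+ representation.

Donor ratios can move without any mutation. In CD45.2 Rag1−/− mice given equal numbers of wild-type C57BL/6J splenocytes of each marker type, splenic CD8+ T cells favor CD45.1 severalfold by day 18, while CD4+ T and B cells remain balanced. The cause is unresolved, as is whether blood behaves alike over six weeks. If it does, we could mistake ordinary drift for the onset of microRNA dependence. We will therefore proceed as follows.

1. Before using mutants, inject four or five sex-matched hosts intravenously with five million cells from a 1:1 mixture of wild-type CD45.2 and CD45.1 spleens. Use the mutants' littermates as CD45.2 donors.

2. Measure CD8+ T, CD4+ T and B cells in the inoculum and at every planned bleed. Omit other lineages, which include the host's own CD45.2 cells.

3. For each mouse, lineage and visit, calculate L = log2[(CD45.2/CD45.1 in blood)/(CD45.2/CD45.1 in the inoculum)]. A value of −1 means the ratio has halved. Judge CD8+ cells separately, since steady CD4+ and B cell ratios cannot vouch for them.

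4. If L stays near zero at all visits and again on repetition, analyze mutants against their inoculum.

5. Otherwise, include the wild-type pairing in every experiment, matching competitor cells, hosts, sex, dose and bleed days. As a first attempt at correction, subtract its mean L from the mutant mean at each visit. This assumes that background and deletion effects multiply. Do not reuse an old offset, because even in the spleen assay the bias ranges from about twofold to tenfold.

6. Try to confirm any remaining deficit by reversing the donor markers and checking that it follows genotype. Obtain cell counts and measures of division and death before describing it as reduced expansion.

We will date the onset from the first visit at which mutant CD8+ cells fall clearly below the wild-type trajectory.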